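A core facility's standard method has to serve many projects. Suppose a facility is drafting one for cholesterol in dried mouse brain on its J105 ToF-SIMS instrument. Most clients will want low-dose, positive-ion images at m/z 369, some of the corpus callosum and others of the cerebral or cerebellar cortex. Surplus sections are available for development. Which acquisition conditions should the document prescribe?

Prescribe CO2-doped water clusters of about 20,000 molecules, at 70 keV and about 1e12 ions/cm², since these serve both grey-matter and white-matter clients. A default of 70 keV Ar/CO2, attractive for its softness, would deliver nearly empty cerebellar grey matter and fewer cholesterol counts than the harder 40 keV C60.

Include a commissioning test. On surplus cortex, measure adjacent unexposed fields with water and the existing house beam, using positive ions and the same dose. If water's yield stands well above the other, relative to field-to-field scatter, record that the house beam under-detects grey-matter cholesterol.

Can the facility promise success? It can depend on water to show cholesterol in both tissues, though 40 keV C60 may give more counts. It cannot promise grey matter with C60. Laboratories obtain different results, and although that beam can nearly miss grey matter at 20 keV, raising it to 40 keV is not an established cure. Write water into the method as the default, with C60 ahead of Ar/CO2 as the fallback.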